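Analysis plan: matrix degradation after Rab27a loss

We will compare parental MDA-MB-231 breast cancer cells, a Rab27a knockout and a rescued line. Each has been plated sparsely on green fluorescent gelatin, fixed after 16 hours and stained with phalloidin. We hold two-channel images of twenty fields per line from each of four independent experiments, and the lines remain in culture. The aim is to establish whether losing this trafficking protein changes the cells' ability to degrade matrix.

Gelatin is degraded both beneath cells and at a distance, where secreted protease carried on vesicles can act. Distant degradation can change much more than local degradation. Scoring only beneath cells would miss it, and a total per cell would understate whichever source changes more. We will therefore analyse them separately.

1. We will confirm that density and incubation time match, because the distant readout does not correct for the number of secreting cells. Crowded cultures are unsuitable.
2. We will threshold actin and fill holes to make a mask. Cell-free area is field area minus mask area.
3. Dark spots will be counted blind. Any automation will use one threshold and size limit, checked against manual counts so that small spots survive.
4. A coverslip incubated without cells will estimate false spots, since bare regions of seeded coverslips may be truly degraded.
5. Each spot will be classed as inside or outside the mask. Overlap with actin puncta will support calling inside spots invadopodia. Where spots merge, we will measure degraded area in each compartment.

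Three readouts will be compared across the four experiments:

- The percentage of degrading cells is 100 × cells with underlying spots ÷ all cells.
- Local activity is underlying spots ÷ degrading cells.
- Distant activity is outside spots ÷ cell-free area.

If distant activity does not exceed the blank, the first two suffice. Otherwise, we will test for migration footprints by tracking live cells every 10 minutes for 16 hours on the same gelatin, because speed depends on substrate. If the line with more distant spots is no faster, extra travel is unlikely to explain them, although more active cells could leave more footprints.

Before claiming secretion, we will run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. We will look for the candidate protease and CD63 at distant spots and in pelleted vesicles, then deplete the protease and repeat all three readouts.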